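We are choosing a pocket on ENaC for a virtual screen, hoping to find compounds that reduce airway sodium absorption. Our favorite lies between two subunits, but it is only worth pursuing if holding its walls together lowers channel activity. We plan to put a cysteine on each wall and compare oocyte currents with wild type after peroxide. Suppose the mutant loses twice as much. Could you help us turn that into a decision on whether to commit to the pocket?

Numbers like these come from dividing amiloride-sensitive current after oxidation by current before it, so they include everything peroxide does to the channel. For ENaC in oocytes, that can include substantial extra inhibition due to one engineered cysteine, which DTT leaves in place. Your twofold difference could arise with the pocket walls never joined.

Make the two single mutants before spending anything on screening. Put them, wild type and the double through 3 minutes of 0.045% peroxide, 1 minute of washing and 2 minutes of fresh 10 mM DTT, ending in 10 µM amiloride.

If either single has an unrecovered loss greater than wild type's, set the peroxide figures aside. Retest all four in new oocytes, starting from 1 µM copper sulfate for 40 seconds, a wash and 10 mM DTT for 1 minute. Don't treat the size of a copper response as the pocket's full potential, because linking may be partial or occur through a metal bridge.

Commit to the pocket once you see inhibition that takes both cysteines, stays after washout and reverses in DTT.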